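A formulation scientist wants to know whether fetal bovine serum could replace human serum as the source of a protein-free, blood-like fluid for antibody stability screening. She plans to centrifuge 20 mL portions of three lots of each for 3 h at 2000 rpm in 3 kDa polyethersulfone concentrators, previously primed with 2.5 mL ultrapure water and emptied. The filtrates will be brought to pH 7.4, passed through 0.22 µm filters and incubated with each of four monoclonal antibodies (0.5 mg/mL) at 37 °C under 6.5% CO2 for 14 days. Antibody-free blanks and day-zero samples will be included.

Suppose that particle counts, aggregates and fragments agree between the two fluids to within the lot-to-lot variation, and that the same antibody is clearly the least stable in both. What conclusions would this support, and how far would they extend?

Let's start with what crosses the membrane. We might worry that ultrafiltration changes the salt concentration, but water, sodium, chloride and glucose pass a 3 kDa membrane almost freely. Charge effects from retained protein shift the main ions by roughly a few percent, and leftover priming water adds little dilution. We would need a much larger change in ionic strength to expect different antibody behaviour. Protein-bound calcium and lipids stay behind, as intended, while pH adjustment and CO2 restore the buffering conditions.

Next, could the fluids agree simply because nothing happened? We have one antibody that is clearly least stable in both, so the screen does discriminate, and the blanks and day-zero samples let us separate its changes from background.

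We can therefore conclude that bovine filtrate is a reasonable substitute for human filtrate in this screen, for these readouts over 14 days at 37 °C, with any difference no larger than about the lot variation. Four antibodies support trying it on similar molecules, with a human comparison for new formats. The result does not establish equivalence for unmeasured chemical changes, or predict stability in whole serum or patients, where proteins, enzymes and cells also act.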